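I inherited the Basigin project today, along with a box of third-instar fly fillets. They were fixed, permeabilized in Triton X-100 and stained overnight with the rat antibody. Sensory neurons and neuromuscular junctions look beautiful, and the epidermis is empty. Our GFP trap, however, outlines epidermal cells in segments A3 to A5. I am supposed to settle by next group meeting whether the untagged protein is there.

I am tempted to blame the trap, but those beautiful junctions only prove that the antibody works at junctions. Fixing first can hide epidermal Basigin selectively. Epitope masking is possible, though the cause is unknown. These slides cannot answer my question.

I need new fillets, with antibody applied before any fixative. I will try 1:100 in saline without detergent for 15 minutes at room temperature, rinse in PBS three times for 3 minutes, and go straight into 4% paraformaldehyde for 18 minutes on a gentle shaker.

The Triton must go too, since this antibody reportedly needs Tween-20. I will start with 0.3% for washes, blocking, anti-Coracle and secondaries. Merely switching detergent would leave the epidermis blank, and I have no evidence that stripping muscles would help.

Sibling fillets will serve as fixed-first and no-primary controls at unchanged settings. I will titrate on the epidermal borders. If live labeling overlaps Coracle and matches the trap, I can argue against both antibody clustering and a tag artifact. Epidermal knockdown would then test specificity.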